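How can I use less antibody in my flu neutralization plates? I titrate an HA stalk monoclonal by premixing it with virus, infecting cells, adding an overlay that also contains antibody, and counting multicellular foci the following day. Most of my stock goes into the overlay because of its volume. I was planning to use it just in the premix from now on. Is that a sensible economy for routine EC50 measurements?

If you cut anything, cut the premix. Your readout scores an infection only after it has reached neighboring cells, and stalk antibody in the overlay can prevent that even when the first cell is already infected. With premix alone, be prepared for EC50s from a few times to well over ten times higher. With overlay alone, they may barely move.

Let virus adsorb for an hour, then swap the inoculum for 0.5% Avicel carrying the full intended antibody concentration. Stain for nucleoprotein at 16 to 20 hours, score groups of at least five cells, and fit percent inhibition against log dose.

This has not been established across antibodies or cell lines, so try three schedules in parallel triplicates: antibody throughout, overlay only, and premix followed by washing. Take the last up to about 100 times your usual EC50. If the first two agree within replicate scatter, you can drop the premix. Don't carry that conclusion over to attachment-blocking antibodies, single-cycle assays or counts of individual cells.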